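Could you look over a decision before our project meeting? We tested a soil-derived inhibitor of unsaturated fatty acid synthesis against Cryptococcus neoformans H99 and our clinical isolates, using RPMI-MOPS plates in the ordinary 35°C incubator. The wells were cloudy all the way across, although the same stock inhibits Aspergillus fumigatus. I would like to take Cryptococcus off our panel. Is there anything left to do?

Yes, repeat the assay in both air and 5% CO2. Tissue-level CO2 can reveal anticryptococcal activity that an ordinary incubator hides. Inoculate paired plates from one suspension, incubate both at 35°C for 72 hours, and check pH and drug-free growth in each. Divide the minimum inhibitory concentration in air by that in CO2, trusting repeatable shifts of fourfold or more. Keep the species if CO2 potency approaches your Aspergillus result, and deprioritize it if both plates are negative. Evidence for this effect is limited, so your compound needs its own measurement.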